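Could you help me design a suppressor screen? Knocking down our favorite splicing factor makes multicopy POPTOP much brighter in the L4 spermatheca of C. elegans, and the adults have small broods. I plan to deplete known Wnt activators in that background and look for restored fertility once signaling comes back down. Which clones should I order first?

Before ordering, establish whether signaling is actually high. Spermathecal POPTOP can climb as nuclear POP-1 accumulates, and even removing the activator LIT-1 raises it two- to threefold. Your screen might weaken an already weak pathway.

Examine GFP::POP-1 in the spermatheca, then give mothers mild RNAi and count their offspring's seam cells. If nuclear POP-1 rises and counts fall below 16 per side, your factor may promote signaling, so try partial pop-1 depletion instead. Order activator clones only if localization and fate support overactivity. Reports are mixed, so check your reporter's response to lit-1 loss too.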